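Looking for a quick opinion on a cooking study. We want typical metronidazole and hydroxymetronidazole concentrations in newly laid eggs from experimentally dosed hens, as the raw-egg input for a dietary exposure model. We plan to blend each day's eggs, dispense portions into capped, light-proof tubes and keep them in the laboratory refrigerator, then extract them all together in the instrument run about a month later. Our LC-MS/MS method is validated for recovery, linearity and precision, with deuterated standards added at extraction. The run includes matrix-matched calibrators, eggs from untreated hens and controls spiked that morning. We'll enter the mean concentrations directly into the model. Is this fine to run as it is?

The measurement side looks sound. Deuterated standards and matrix-matched calibrators should handle extraction losses and ion suppression, and untreated eggs will reveal interferences. Nitroimidazoles are light sensitive, but your tubes cover that, while capping limits evaporation and blending evens out differences between yolk and white.

That leaves the month before extraction. Your model needs the concentration at laying, and nothing in the run connects the stored sample to that moment. The internal standards go in afterwards, and the controls are spiked that morning, so both could look perfect even if much of the residue had disappeared. Recovery, linearity and precision don't establish storage stability either.

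Is appreciable loss plausible, though? Metronidazole keeps well in simple aqueous solution, which is reassuring up to a point. However, its nitro group can be reduced in biological material, particularly by bacteria, and blended egg is neither inert nor reliably sterile. Blending breaches the shell, mixes nutrient-rich yolk into the white and weakens its antimicrobial defences. Refrigeration slows those processes without stopping them. The hydroxy metabolite carries the same nitro group and could decline at a different rate, so summing the two wouldn't rescue the result. I can't predict the size of the loss, but it would bias your exposure estimate downward, and averaging wouldn't remove it.

So I wouldn't run it as it is, because I think a month in the fridge carries a real risk of understating fresh-egg concentrations. Freeze the portions on the day of laying, ideally at minus 80 degrees, and thaw them just before extraction. Also measure a few portions from dosed hens on collection day and compare them with their frozen partners in the final run. If both compounds agree within your method's precision, enter the means directly.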